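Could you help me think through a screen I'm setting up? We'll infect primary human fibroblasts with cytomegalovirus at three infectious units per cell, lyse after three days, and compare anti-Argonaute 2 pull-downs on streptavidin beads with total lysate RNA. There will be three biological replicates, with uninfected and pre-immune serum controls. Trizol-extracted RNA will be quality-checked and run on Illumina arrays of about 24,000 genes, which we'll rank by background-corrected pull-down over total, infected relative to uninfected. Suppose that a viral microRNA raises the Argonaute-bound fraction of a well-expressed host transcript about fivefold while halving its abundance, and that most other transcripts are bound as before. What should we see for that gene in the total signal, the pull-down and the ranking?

A microRNA holds its target in an Argonaute complex, so the pull-down signal reflects the transcript's abundance multiplied by the fraction bound. Total lysate reflects abundance alone, and dividing one by the other isolates the change in binding.

With 24,000 ratios of ratios, could noise or odd probes crowd out a real target? Such ratios become unstable mainly when a signal approaches background, whereas your transcript is well expressed. The same probe reads all four samples, so its efficiency largely cancels. Allowing roughly 0.3 log2 units of error per measurement gives about 0.35 for the final ratio averaged over three replicates. A fivefold change is 2.3 log2 units, far outside that scatter.

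You should therefore see the total signal fall to about half the uninfected level, while the pull-down rises about 2.5-fold (5 × 0.5) and stands well above the pre-immune control. The enrichment score will be about 2.5/0.5 = 5. With most transcripts clustered around 1, your gene should rank near the top.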